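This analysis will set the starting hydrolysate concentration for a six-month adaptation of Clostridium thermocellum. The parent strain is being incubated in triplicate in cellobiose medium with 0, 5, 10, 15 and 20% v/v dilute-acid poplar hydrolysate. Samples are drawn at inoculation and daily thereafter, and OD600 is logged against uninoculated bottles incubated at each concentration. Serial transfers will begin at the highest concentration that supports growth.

The choice depends on the weakest cultures, whose logged readings are least reliable. Both parent and tolerant C. thermocellum can lighten poplar hydrolysate, even producing negative readings against uninoculated medium. Modest growth could therefore look flat and lead us to start too low.

For every bottle and time point, we will read the mixed sample against water, centrifuge it, and promptly read the clear supernatant at the same dilution and path length. The response variable will be:

Cell OD = whole-culture OD − supernatant OD.

Uninoculated bottles will be processed identically to reveal precipitates. We will select the highest concentration at which cell OD rises from time zero by more than replicate noise.

Evidence for the fading is qualitative, and the correction is unvalidated in our liquor, so washed-pellet protein will be measured at the selected concentration and in all flat or borderline cultures. Flat cultures with only uncorrected readings will be classed as unresolved and repeated before transfers begin. Any finding of no growth will state the observation period, since lags can last over a week.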